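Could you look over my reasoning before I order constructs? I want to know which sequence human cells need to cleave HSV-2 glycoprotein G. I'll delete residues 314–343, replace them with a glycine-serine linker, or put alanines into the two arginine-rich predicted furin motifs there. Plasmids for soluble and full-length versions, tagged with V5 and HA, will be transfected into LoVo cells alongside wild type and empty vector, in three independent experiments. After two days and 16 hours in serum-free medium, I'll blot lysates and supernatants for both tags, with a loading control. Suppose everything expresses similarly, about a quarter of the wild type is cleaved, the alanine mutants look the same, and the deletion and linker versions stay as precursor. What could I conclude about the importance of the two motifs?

LoVo cells lack functional furin, so whatever cleaves that quarter of your wild type is another protease. Mutating furin motifs could therefore do nothing here even if they dominate processing in other human cells. The deletion and linker results would show that this residual cleavage needs something in residues 314–343, either a site or local structure, while the mutated arginines are dispensable for it. You couldn't conclude that the motifs are generally unimportant.

I'd keep the constructs but also test them in furin-restored LoVo cells and a furin-competent line such as HEK-293T. If furin increases wild-type cleavage and the alanine substitutions prevent that increase, the motifs matter.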